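When unlike candidates share one setting, their scores partly reflect how close it comes to what each needs.

Neuroscientists encounter this when looking for a ring-doughnut pattern in grid-cell activity. Selecting peak-activity time points favours animal recordings, whereas random selection favours non-oscillating simulations, probably because peaks carry signal in the former and noise in the latter. An apparently neutral default picks the winner.

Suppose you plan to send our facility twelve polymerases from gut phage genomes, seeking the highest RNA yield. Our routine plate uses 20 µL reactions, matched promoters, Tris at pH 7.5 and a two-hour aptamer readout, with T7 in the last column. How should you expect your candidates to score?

That plate also holds a varied set to one default, which will depress the score of anything adapted to another. The buffer acts as the selection rule does, and it favours T7. Expect reliable values for pH 7.5, but possible underestimates of what your enzymes can achieve. A useful one could finish near the bottom.

Although the evidence covers very few enzymes, genome-mined phage polymerases can peak abruptly near pH 6.5, at roughly two to six times their routine output. Adding a pH 7.0 condition can miss most of that. Please request pH 6.5 with your first plate, before shortlisting. We use 40 mM MES, because Tris buffers poorly there, and dilute all samples into neutral dye buffer for reading. Then compare each candidate's highest blank-subtracted signal with T7's highest.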